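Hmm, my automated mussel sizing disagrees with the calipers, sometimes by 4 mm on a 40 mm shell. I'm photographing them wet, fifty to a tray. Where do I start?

Start by overlaying the detected outlines on the photos of your ten worst mussels. My bet is that glare on the wet shells is cutting pieces out of the outline, or that shadows, puddles and touching neighbours are being included.

If the outlines fall short, blot the shells and diffuse the light. If they spill over, drain the tray, trim the byssal threads and leave a centimetre between shells. A clear tray on an LED light pad solves most of this by giving clean silhouettes, even when wet.

If the outlines look right, check that the software reports maximum Feret diameter, the closest match to caliper length. An upright bounding box changes with shell orientation and can easily be 10% out.

Next, photograph one mussel in the centre and each corner. Changes with position suggest camera tilt or lens distortion, so square up the camera, move it back and zoom in. Consistent overestimates suggest the scale sits too low, so raise it to the height of the shell margins.

Finally, compare 30 numbered mussels by both methods, checking that the IDs match, since software often numbers objects by their topmost pixel and scrambles your rows. Caliper them twice to see your own error. Agreement within about 1 mm is a reasonable target, and you can rescue old photos with bad outlines by clicking the two ends manually.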